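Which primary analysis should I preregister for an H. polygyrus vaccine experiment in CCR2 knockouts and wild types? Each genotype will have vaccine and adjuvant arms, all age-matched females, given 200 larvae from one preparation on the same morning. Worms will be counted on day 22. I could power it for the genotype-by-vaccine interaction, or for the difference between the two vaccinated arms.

Best answer: People often worry about larval infectivity drifting between groups, but your single preparation and session cover that.

Look instead at how many groups each analysis needs. A factorial contrast fails if any one is missing, and the combination of a weakened host, no protection and a damaging challenge is the likeliest to go missing.

That describes your adjuvant knockouts. When larvae tear out of the gut wall, 7–9 days in, these mice can die with intestinal haemorrhage, perhaps because repair fails. Vaccinated knockouts survive and eliminate the worms. The evidence is slim, but you could have a clear biological answer and an unusable primary test.

Take your second option, reporting a confidence interval and using wild-type adjuvant mice to confirm infection. Register survival as an outcome, and make the interaction conditional on all arms remaining largely complete. Beforehand, challenge a few unvaccinated knockouts, with humane endpoints and careful checks from day 6 to day 10. If that produces losses, schedule this arm and matched comparators for days 5–6, and read those counts as larval establishment only.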